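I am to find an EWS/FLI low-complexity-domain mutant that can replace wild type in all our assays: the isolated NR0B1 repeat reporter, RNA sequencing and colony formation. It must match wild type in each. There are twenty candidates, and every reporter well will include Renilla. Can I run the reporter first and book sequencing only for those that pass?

Uneven transfection is the obvious worry, but Renilla corrects for that.

What gives me pause is rejecting proteins on a stripped-down target, where they lose any support from their usual surroundings. An EWS mutant can barely activate the bare repeat and still equal wild type on the native promoter, perhaps helped by nearby factors. Some of my rejects may well be like that.

Would knowing change my choice? It wouldn't, because matching wild type on the bare repeat is itself a requirement. Activity elsewhere cannot qualify a candidate that misses it.

I'll run all twenty beside wild type and empty vector at comparable protein levels, record the failures as unsuitable replacements, and book sequencing for the rest.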